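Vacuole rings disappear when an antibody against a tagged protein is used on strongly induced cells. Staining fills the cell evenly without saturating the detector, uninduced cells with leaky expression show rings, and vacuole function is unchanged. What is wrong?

Most likely nothing is wrong with the staining, and you are simply making too much protein. The vacuole probably has a limited number of binding sites, so once they are filled, the excess stays in the cytosol and hides the ring. This needs no detector saturation, and it fits both the rings at leaky expression and the normal vacuole function.

I would work through it in this order:

1. Titrate the induction. Try no inducer, then 1%, 3%, 10% and 30% of your usual dose, or give a short pulse. Some promoters respond in an all-or-none way, in which case shortening the induction works better. Rings that fade as individual cells get brighter support masking.

2. Remove the soluble pool, which is the quickest direct test. For mammalian cells, try about 25 µg/mL digitonin in a potassium-based buffer for one minute on ice, rinse gently and fix immediately. If rings reappear, they were there all along. Treat uninduced cells alongside, because a loosely bound protein can wash off too. For cells with walls, fractionation and a blot are usually easier.

3. Check for free tag if lowering expression helps less than expected. Blot induced and uninduced lysates with the same antibody, since a cleaved tag, especially a large one such as GFP, can fill the cell while the protein itself localizes normally. If you see substantial cleavage, try a different linker or move the tag to the other end.

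Compare the conditions in single confocal sections through the middle of the vacuole, because projections and widefield haze bury weak rims. An independent membrane marker will show you where to measure the rim-to-cytosol ratio, and cells without the construct will confirm that the faint rings are specific.

If that control is clean, the uninduced cells may already be your best condition for localization. Should leaky expression prove too variable, switch to a weaker promoter or tag the endogenous gene.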